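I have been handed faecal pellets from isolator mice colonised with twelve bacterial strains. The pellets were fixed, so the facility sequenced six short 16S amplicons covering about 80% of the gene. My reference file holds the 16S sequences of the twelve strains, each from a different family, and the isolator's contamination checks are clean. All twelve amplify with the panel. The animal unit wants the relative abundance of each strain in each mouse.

The usual approach is to match reads to references and treat each reference as separately identifiable, and its flaw is that high coverage does not guarantee this. In a large unclustered database, a single near-identical neighbour that differs only at unsequenced positions makes an entry ambiguous. With Greengenes, a panel like ours would leave more than half the entries sharing their pattern, and I would have to count the unique ones and report the rest as groups.

But what could be confused with what here? These mice carry twelve known strains from twelve families. Their genes differ at many positions across the variable regions we read, and there is no crowd of close relatives among the candidates. A lookalike in a public database is irrelevant because it is not in the isolator.

So I will go ahead as usual. I will sort reads into regions by primer, match them to the twelve strains, and fit one abundance vector per mouse across all six regions. Each strain gets its own row in the table, with no allowance for unresolvable entries.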